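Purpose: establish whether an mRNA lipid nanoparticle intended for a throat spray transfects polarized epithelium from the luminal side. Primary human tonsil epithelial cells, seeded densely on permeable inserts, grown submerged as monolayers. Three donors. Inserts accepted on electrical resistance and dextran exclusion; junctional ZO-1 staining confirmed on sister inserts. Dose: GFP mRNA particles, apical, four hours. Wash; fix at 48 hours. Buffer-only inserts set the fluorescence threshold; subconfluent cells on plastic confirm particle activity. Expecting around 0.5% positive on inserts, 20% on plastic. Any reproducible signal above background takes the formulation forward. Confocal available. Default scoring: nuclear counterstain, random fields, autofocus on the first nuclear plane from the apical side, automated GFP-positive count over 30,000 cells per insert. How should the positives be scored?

So 0.5% of 30,000 is about 150 cells per insert, which is plenty to count. The buffer inserts deal with autofluorescence, and the cells on plastic tell us the particles work. If polarized cells take them up from the luminal side, we should see scattered green cells sitting within the sealed sheet.

Could we get 150 green cells if polarized cells were completely resistant? We expect 20% of unpolarized cells to transfect, so we would need only about 2.5% of the scored cells to behave like those on plastic. With densely seeded primary cells, from a tissue that naturally stratifies, that seems quite plausible. Some could be perched on the monolayer without ever having joined it, and others could be partly extruded, with their basolateral membranes exposed to the dose.

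Would the barrier checks catch that? Resistance and dextran exclusion would look fine, because the sheet underneath is intact. ZO-1 on sister inserts shows that junctions form, but not that a particular green cell has them. Washing need not remove attached cells, and all three donors could reproduce the same culture feature.

Then there's the autofocus. It stops at the first nuclei it meets from the apical side, so wherever a cell sits on top, it favours exactly the cell we're worried about. The GFP would be real and above background, and the formulation would go forward for the wrong reason. We don't know that those cells are there, but the default count can't distinguish the two outcomes.

Position and junctions can, and we have the confocal. A convincing positive should have its nucleus in the monolayer and its apical surface bounded by a continuous junctional ring shared with its neighbours. That describes the cell at 48 hours, so it can't prove its state during dosing, but it removes the likeliest false signal.

I'd stain the dosed inserts themselves for ZO-1 and take z-stacks of the random fields, referenced to the membrane. Let the software find candidates, then check them in side view, tallying perched, extruding and gap-edge cells separately. Take the formulation forward only if the integrated, junction-ringed positives exceed identically scored buffer controls across the three donors.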